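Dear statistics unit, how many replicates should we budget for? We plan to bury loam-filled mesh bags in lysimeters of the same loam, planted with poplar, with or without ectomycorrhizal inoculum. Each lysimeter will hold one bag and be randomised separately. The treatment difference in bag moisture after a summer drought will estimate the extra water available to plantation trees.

Pseudoreplication is our usual complaint, but your units are independent. Your contrast, however, includes the effect of an enclosure. If enclosing the sample hampers only the controls, replication just makes a biased answer more precise.

Mesh in drying loam can act as a partial air gap, probably through soil shrinkage, and hyphae seem to bridge it. Should your bags and fungus behave similarly, you would size the study for an inflated difference and have too few lysimeters to detect any real gain.

Please calibrate before we fix a number. Dry replicate saturated, fungus-free cores from the top, at bag density, half with bag mesh across the middle. Record weight loss and potentials 1.25 cm either side. Budget also for moisture readings outside every bag, so that we can predict inside values with and without mesh. We'll check controls against the first prediction, and calculate replicates for detecting inoculated bags drier than the second, including the calibration's uncertainty.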